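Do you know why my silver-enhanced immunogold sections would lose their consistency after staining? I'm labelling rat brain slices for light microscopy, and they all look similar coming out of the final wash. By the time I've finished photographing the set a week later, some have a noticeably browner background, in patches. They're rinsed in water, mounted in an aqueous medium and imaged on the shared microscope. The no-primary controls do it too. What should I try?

The likeliest cause is leftover silver ions being slowly reduced after mounting, especially by light. Water rinses don't remove all the tissue-bound silver, and browning in the no-primary controls fits that. I'd tackle it in this order.

1. Fix the silver. After enhancement, rinse in deionised water, treat with 2 to 3% sodium thiosulfate for about 3 minutes, then wash three times for 5 minutes. Thick slices may need longer, but overdoing it can weaken fine label.
2. Limit light exposure. Store slides in a closed box, keep the lamp low and avoid fluorescence illumination. Round patches matching the fields you viewed would implicate the microscope.
3. Change the mountant. Aqueous media let residual reagents keep reacting, so dehydrate, clear and mount in resin if you can.

To tell these apart, split some no-primary sections into thiosulfate-treated and untreated groups. Keep half of each dark, give the rest a typical microscope session and room light, and compare over a week. Browning only in lit, untreated sections points to light acting on residual silver. Browning in the dark suggests retained developer or the mountant.

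If it persists, gold toning before the thiosulfate makes the deposit more stable. Thiosulfate won't reliably clear existing browning, so photograph the next set within a day or two, mixing the order of your experimental groups.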